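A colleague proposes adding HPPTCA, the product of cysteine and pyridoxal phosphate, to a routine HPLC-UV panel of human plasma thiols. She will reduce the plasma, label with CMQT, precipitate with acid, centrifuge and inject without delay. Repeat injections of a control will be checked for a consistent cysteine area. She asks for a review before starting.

These two peaks form on different timescales. Cysteine is labelled within minutes, whereas the HPPTCA derivative goes on accumulating in the acidified mixture for about five hours. Her cysteine check would therefore pass while immediate injections missed much of the HPPTCA signal.

She should keep samples and calibrators, with CMQT and acid already added, at room temperature for five hours, and centrifuge and inject afterwards. The developed peak lasts at least 48 hours, so there is then no hurry. Approve the plan with that step inserted.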